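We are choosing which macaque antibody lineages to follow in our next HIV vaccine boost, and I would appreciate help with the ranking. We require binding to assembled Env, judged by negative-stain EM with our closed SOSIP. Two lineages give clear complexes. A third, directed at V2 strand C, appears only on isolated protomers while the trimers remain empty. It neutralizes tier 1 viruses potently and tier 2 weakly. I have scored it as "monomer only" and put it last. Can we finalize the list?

Hold the third score until you have offered that lineage a trimer that opens more easily. Its pattern fits recognition of occluded-open Env, in which the protomers turn outward yet stay together and V3 remains covered. Your closed reagent could be giving a false negative that the ranking would inherit.

Begin with neutralization of matched pseudoviruses with and without N156. A gain on losing this apex-stabilizing glycan, which can approach 100-fold, is the best reason to continue. Meanwhile, reconstruct the Fab-bound protomers you already have and align them to closed and occluded-open models. Look for obstruction that disappears on opening.

If those checks agree, order an N156Q version of your soluble trimer with N160 and the remaining stabilization untouched. This is the decisive change, and it can turn empty class averages into obvious complexes.

Assay PGT145 binding before committing the batch, as N156 mutations sometimes weaken it and raise the share of non-native particles. With good binding, use PGT145 affinity. Otherwise consider 2G12, provided your Env binds it. Polish by size exclusion and confirm by EM that the Fab-free protein is intact, or you risk another misleading score.

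Set up 36 µg of Fab with 10 µg of trimer in 100 µL and leave it overnight at 22°C. After dilution, give it five minutes in 0.08% glutaraldehyde, then quench with Tris, concentrate and stain. Compare the map with both models and verify that the protomer reconstruction shares its footprint and angle. Image the matched parent with Fab to assess the glycan's role, and the mutant alone to look for spontaneous opening.

If complexes fit the open model, score the lineage as "binds assembled, occluded-open Env." It then meets your criterion, although its weak tier 2 activity still counts. If none appear, repeat the purification checks and imaging in a second Env background before ranking. Experience with this approach is slight, and glycan removal may not suffice.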